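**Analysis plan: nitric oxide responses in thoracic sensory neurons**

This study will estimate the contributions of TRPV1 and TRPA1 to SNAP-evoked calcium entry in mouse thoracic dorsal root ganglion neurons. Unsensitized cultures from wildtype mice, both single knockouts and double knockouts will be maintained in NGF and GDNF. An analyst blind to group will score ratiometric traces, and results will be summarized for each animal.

**Primary comparison.** Channel assignments will rest on knockouts together with acutely inhibited wildtype cells. Inhibition will begin three minutes before stimulation, using 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1. Genotype contrasts are insufficient because, in such cultures, TRPV1 deletion reduces slow TRPA1-mediated SNAP responses to about the double knockout level. We expect BCTC to remove only about a third of slow responders and AP-18 nearly all. Sensitivity to 0.5 mM mustard oil persists despite the deficit and will not count as evidence of normal TRPA1 function.

**Scoring.** SNAP will be applied at 3 mM for five minutes. An onset cutoff of one minute will separate fast from slow responses. Amplitude and responding fraction will be reported for each.

**Pilot.** Published outcomes vary with laboratory and agonist, so we will first compare wildtype, BCTC-treated wildtype and TRPV1 knockout cultures locally. Proceeding will require that BCTC abolish capsaicin responses and that BCTC plus AP-18 lower SNAP responses to double knockout levels. We will not enlarge a knockout sample merely to accumulate background events.

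**Recovery.** To elicit slow responses without TRPV1, additional knockout cultures will receive 100 µM forskolin and 50 µM m-3M3FBS for ten minutes before SNAP. About a tenth of neurons should respond. Controls will be vehicle-treated TRPV1 knockouts and pretreated double knockouts. Recovery will demonstrate that TRPA1 can operate without TRPV1, while leaving open whether TRPV1 activity normally maintains it.

**Decision rule.** Where deletion and inhibition agree on both outcomes, the lost response will be attributed to the deleted channel. A response missing from TRPV1 knockouts but retained under BCTC will be attributed to TRPA1 if AP-18 eliminates it.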